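A correction can create an effect when its reference changes in a way the calculation doesn't allow for. On exon arrays, for example, splicing is inferred by subtracting a whole gene's expression change from that of each segment. If the software overstates the gene's rise, ordinary segments appear to have been cut out. The apparent finding comes from the term that was supposed to cancel.

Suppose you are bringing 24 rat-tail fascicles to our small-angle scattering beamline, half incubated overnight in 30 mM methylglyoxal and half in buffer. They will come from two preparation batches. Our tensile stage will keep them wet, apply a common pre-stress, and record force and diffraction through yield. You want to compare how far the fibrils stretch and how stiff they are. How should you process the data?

Any measure of extension subtracts a starting value, so anything that lowers that value is counted as stretch. The loaded period, D, is your gene segment, and the pre-stress period, D₀, is your whole gene. Methylglyoxal can shorten D₀ by 1–2 nm, much of the roughly 2.4 nm that native fibrils extend before yield. Percentage strain would therefore confuse starting shorter with finishing longer. Array users can change algorithms, but your shift is physical, and refitting won't remove it.

We advise tabulating D₀ by group before normalising anything. If it differs appreciably, plot stress against absolute D and compare D at tissue yield, using a 0.2% strain offset. For stiffness, divide tissue stress by the fibril area fraction, about 0.74, and take the maximum slope of the smoothed curve against D, in MPa/nm. Include batch as a factor, and present percentage strain only as a companion to these absolute measures.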